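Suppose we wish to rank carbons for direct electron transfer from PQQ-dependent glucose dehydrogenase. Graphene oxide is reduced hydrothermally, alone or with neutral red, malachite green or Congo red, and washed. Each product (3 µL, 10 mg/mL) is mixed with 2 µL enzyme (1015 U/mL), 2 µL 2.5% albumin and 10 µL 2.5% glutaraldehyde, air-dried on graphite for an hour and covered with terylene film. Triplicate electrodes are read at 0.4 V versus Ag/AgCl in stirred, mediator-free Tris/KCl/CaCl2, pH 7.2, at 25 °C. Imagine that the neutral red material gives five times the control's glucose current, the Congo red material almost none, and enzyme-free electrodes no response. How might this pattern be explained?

Your current reports glucose oxidation whose electrons reach the electrode. The silent enzyme-free electrodes exclude direct glucose oxidation on the carbon, and this enzyme makes essentially no peroxide.

Could drying and crosslinking simply leave different amounts of active enzyme? Each electrode receives about 2 U, nominally enough for several milliamps, whereas such electrodes typically deliver microamps. The crosslinking and retaining film are also identical. Bulk enzyme supply would become limiting only after nearly total, material-specific loss, which is unlikely. The scarce quantity is enzyme in productive contact with carbon.

Residual neutral red could conceivably mediate transfer, but its potential is too negative to accept electrons readily from reduced PQQ, and hydrothermal treatment and washing should leave little free dye. Mediation by bound derivatives would show as a catalytic wave tracking a new surface redox couple.

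The likeliest explanation is therefore that the dyes change how well the carbon couples to the enzyme. Neutral red probably supplies nitrogen functionality and a less negative, accessible surface that favours close, well-oriented contact. Bulky, sulfonated Congo red probably leaves a poorly conducting or unfavourably charged surface. You can reasonably rank neutral red above the control and Congo red last, using XPS, capacitance and impedance to separate surface chemistry, area and conductivity.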